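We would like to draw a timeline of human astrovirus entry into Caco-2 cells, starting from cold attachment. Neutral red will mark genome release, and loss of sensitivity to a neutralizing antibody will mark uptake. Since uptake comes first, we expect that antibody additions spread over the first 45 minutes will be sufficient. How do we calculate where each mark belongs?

Write U, R and S for the half-times of physical uptake, genome release and antibody escape. The order of entry gives U ≤ R. Stopping at R is justified only if S ≤ R too, and that does not follow. For one human astrovirus in these cells, R is about 45 minutes, while S is about 120 with one serum. With one monoclonal, S is about 60, a gap small enough that assay differences or error could explain it.

Since R does not determine S, measure S directly. At 0, 30, 60, 120, 180 and 240 minutes, calculate

f = foci with antibody / foci without antibody.

Require f near zero before warming, and otherwise repair the neutralization or chilling and repeat. Add earlier or later samples until warmed points straddle 0.5 and the curve levels off. Treating the segment between the straddling points (p, fp) and (q, fq) as straight gives

S = p + (q − p)(0.5 − fp)/(fq − fp).

We will therefore sample through four hours and label this mark "escape," naming the antibody.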